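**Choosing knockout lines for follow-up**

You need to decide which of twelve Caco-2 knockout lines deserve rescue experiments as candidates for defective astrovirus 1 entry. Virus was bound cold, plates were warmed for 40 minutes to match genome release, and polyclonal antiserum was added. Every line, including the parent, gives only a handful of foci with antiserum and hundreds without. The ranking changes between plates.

**Cause:** Warming was probably too brief for a reliable ranking. Astrovirus genome release reaches halfway in about 45 minutes, but protection from antibody takes around 60 with a monoclonal and 120 with serum, even though uptake comes first. Metapneumovirus can need under ten, so timing must be measured for each system.

**Remedy:** Postpone the shortlist. Using parental cells and your antiserum, sample from zero, which should be almost blank, through four hours. Find when foci with antiserum divided by foci without reaches 0.5. Rescreen then, and pursue lines whose own ratios are reproducibly lower.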